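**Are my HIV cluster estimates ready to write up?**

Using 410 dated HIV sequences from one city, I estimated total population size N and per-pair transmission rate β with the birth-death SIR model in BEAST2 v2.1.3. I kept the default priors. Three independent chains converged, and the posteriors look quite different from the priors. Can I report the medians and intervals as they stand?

**Best answer:** Get a second estimate first. Your setup can pass both checks while overshooting N by a factor of about five and undershooting β by about ten. Approximate Bayesian computation with a tree-shape kernel tends to do much better on these, though you should retain BEAST2's more accurate removal and sampling rates.

Make a rooted, dated, bifurcating maximum-likelihood tree. At each proposal, simulate ten trees and randomly trim them to 410 tips. Ladderize everything and rescale each tree by its mean branch length.

To get similarity K, add up Δ = 0.35·exp(−d²/2)·(1 + Δleft)(1 + Δright) across all between-tree pairs of internal nodes. Here d² totals the squared differences in corresponding child branch lengths. Tips and mismatched child configurations score zero. Average K(A,B)/√[K(A,A)K(B,B)] over the simulations to get k.

With uniform priors and symmetric proposals, move with probability min(1, exp[2(k_new − k_old)/τ]). Allow around 10,000 iterations, using τ = 0.01 + 0.01·exp(−0.0025t) at iteration t.

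Suspect the bias if βN is similar between methods but BEAST2's N is larger. Don't simply divide by five, because results elsewhere are mixed. Check both methods against simulated alignments like yours.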